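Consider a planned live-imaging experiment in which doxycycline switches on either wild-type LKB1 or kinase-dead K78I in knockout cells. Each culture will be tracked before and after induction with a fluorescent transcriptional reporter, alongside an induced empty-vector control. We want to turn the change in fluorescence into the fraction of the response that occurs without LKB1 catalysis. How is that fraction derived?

Let E be the amount of induced protein and a its activity per molecule relative to wild type. Write the fluorescence change as R(E, aE), where the first argument represents the protein's physical presence and the second its catalysis.

Empty vector measures R(0, 0), and wild type measures R(E, E). The quantity you want is

F = [R(E, 0) − R(0, 0)] / [R(E, E) − R(0, 0)].

The obvious move is to use K78I for R(E, 0). Its reported a is about 0.1, however, so it actually measures roughly R(E, 0.1E). Subtracting the uninduced baseline does not help, since doxycycline turns on protein and activity together. Nor can you subtract 10% of the wild-type response, because output need not be proportional to activity. Indeed, K78I's residual activity leaves transcription closer to wild type than inactive D194A does.

Make an inducible D194A line, and adjust doxycycline until all three proteins reach equal levels. Confirm that wild type moves the reporter and, if D194A does not, that D194A localizes and binds partners normally. Then calculate F = (D194A − empty) / (wild type − empty), and report K78I separately as the low-activity condition.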